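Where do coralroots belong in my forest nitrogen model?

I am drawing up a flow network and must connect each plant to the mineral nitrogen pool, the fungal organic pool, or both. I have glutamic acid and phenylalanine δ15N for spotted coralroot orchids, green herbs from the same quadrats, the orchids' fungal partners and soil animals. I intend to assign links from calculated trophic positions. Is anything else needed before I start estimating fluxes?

Trophic position could erase your fungus-to-coralroot link. Mycoheterotrophs can raise phenylalanine around 10–20‰ over their fungi while scarcely altering glutamic acid, which makes them score as producers.

Instead, compute coralroot minus quadrat herb mean and coralroot minus fungus for each amino acid. Draw the organic link if both are enriched beyond the herbs' scatter and phenylalanine has the bigger offset from the fungus. Evidence remains limited, so compare with bulk isotopes. Do not convert enrichment into flux shares, because it does not measure dependence.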